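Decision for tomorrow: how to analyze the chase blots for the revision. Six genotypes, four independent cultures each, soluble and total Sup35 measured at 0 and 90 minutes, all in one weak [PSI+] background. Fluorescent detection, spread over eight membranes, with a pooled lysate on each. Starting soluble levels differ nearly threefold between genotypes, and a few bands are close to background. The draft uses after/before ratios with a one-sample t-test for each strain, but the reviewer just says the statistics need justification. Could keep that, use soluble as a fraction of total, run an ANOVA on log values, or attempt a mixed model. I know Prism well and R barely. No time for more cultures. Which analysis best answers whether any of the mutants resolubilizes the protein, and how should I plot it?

Compare each mutant with wild type and drop the one-sample tests. In weak [PSI+], aggregates keep capturing monomer after translation stops, so soluble Sup35 normally falls. A mutant with an after/before ratio near 1 may be releasing enough to cancel that fall, and testing against 1 would miss it. Check that your wild type shows the decline.

I'd use soluble as a fraction of total, calculate the log of the after/before ratio for each culture, and run a one-way ANOVA in Prism, followed by Dunnett's comparisons against wild type. This keeps the pairing, and ratios suit your unequal baselines because capture scales with the soluble pool. If the spreads clearly differ, use Welch's ANOVA with Dunnett's T3.

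A higher ratio could mean more release or less capture. Calling it resolubilization also requires that inhibiting Hsp104 with 3 mM guanidine hydrochloride restores the decline. Without those cultures, write "reduced loss of soluble Sup35, consistent with enhanced resolubilization" and state the alternative. Check that totals hold steady too, since degradation of aggregates raises the fraction without releasing anything.

Subtract local background and correct for the proportions loaded. If a culture's soluble and total samples share a membrane, the membrane factor cancels. Otherwise, normalize each to the pooled lysate first. Faint bands make ratios unstable, so keep them, but check whether your conclusion survives setting them to the detection limit and to half of it, and analyzing differences in soluble fraction instead.

With two complete time points, a mixed model adds little. If the cultures were run as four matched sets on different days, treat day as a block using Prism's repeated measures ANOVA.

Plot two panels: soluble fraction at 0 and 90 minutes with a line joining each culture, and the four ratios per genotype on a log axis with geometric mean, 95% confidence interval and lines at the wild-type mean and at 1. The first shows the unequal baselines openly. With four cultures, describe a wide interval for the difference from wild type that spans zero as inconclusive.

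For the reviewer, you could write: "After/before ratios of soluble fraction were calculated within each independent culture (n = 4) to account for differing baselines, log transformed, and compared by ANOVA with Dunnett's test. Wild type was the reference because aggregates continue to capture soluble Sup35 during the chase."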